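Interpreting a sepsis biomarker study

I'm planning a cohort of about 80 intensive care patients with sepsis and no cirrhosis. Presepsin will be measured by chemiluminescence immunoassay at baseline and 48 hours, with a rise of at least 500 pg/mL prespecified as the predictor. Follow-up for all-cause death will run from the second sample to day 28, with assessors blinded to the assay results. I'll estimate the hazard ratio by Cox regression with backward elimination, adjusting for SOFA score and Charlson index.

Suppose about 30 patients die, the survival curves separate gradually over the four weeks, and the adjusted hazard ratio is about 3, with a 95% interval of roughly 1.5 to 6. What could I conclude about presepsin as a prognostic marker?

Starting follow-up at the second sample means that the predictor is known before any counted death, which avoids immortal time bias. Thirty deaths can reasonably support three variables, and gradual separation suggests that the marker is doing more than identifying patients already about to die. Backward elimination can flatter the estimate, but only modestly with so few candidates and a prespecified threshold. The full model should also be reported.

Sample handling deserves thought because presepsin, a fragment of CD14, can read falsely high after vigorous mixing or agitation of blood. Anticoagulant, tube type and storage should otherwise act similarly on both samples if kept constant. To create this association, handling would have to add hundreds of pg/mL preferentially to the second samples of patients who later die. With a common collection procedure that is unlikely, and sporadic errors would tend to weaken the association.

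Renal clearance is a more substantial influence. Worsening kidney function can raise presepsin by 500 pg/mL and itself predicts death, while some renal replacement membranes remove the protein. SOFA captures this only partly, especially if scored at baseline alone. Some of the hazard ratio may therefore reflect evolving kidney injury, which can be examined by adding the change in creatinine. That would affect the explanation and the marker's added value, but a rise would still identify patients at higher risk.

The supportable conclusion is that, among septic intensive care patients without cirrhosis who survive to 48 hours, a presepsin rise of at least 500 pg/mL is associated with roughly three times the hazard of death through day 28, after adjustment for SOFA and Charlson scores to the extent that they are retained in the model. The interval is compatible with anything from a moderate to a large association. Presepsin is thus a promising prognostic marker, although causation, improvement over routine clinical measures and usefulness for individual decisions remain unestablished, and the threshold needs external validation.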